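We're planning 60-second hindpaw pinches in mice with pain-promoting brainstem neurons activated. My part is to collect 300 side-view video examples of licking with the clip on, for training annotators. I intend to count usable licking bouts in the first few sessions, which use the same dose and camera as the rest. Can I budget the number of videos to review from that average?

Counting just one behavior can mislead when another competes for its time and the count is taken to measure something else. With this manipulation, mice can shake more and lick less, probably because shaking interrupts licking. Anyone inferring pain would need shaking time and licking after clip removal as well.

Your target, though, is the licking footage itself. Shaking may well reduce the yield, but your first sessions use the same treatment as the later ones, so that reduction is already in the average. Knowing why the bouts are scarce wouldn't change how many videos you need.

Go ahead with the licking count. Divide 300 by the mean number of usable bouts per video, round up, and allow your usual margin for variation between mice.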